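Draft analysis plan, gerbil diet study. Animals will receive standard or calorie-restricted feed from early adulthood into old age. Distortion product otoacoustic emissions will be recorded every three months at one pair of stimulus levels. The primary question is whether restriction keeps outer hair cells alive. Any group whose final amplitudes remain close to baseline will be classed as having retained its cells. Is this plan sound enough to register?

Make outer hair cell counts the primary outcome, and analyze emissions separately. An emission sums activity over a stretch of cochlea, so it cannot establish survival at one place. In aging mice with good hearing and gradual loss from the apex, amplitudes can stay almost youthful despite the loss of half or more of the cells at the nominally matching place. For gerbils this is a risk to be checked, since two diets could give equal amplitudes with unequal survival.

The amended procedure is as follows.

1. Fix the recorded cochleae, plus those of young adults from the same stock.
2. Label hair cells with a myosin VI antibody and phalloidin.
3. Choose sites from apex to base using a gerbil frequency map.
4. Count outer and inner hair cells separately along 100 μm per site.
5. Calculate survival as 100 × count / young mean at that site.
6. Compare the diets site by site, with amplitude changes alongside.

Register the amended plan, and class a group as retaining its cells only on the counts.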